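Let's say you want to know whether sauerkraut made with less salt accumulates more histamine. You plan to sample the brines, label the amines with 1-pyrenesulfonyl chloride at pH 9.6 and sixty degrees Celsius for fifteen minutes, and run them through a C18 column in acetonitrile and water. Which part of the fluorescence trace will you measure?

You'll want to pick one peak, and for putrescine or cadaverine you'd be right. But histamine gives three here, widely separated, and every one has the full, doubly labelled mass. Those extras are real histamine. So run histamine on its own, at two concentrations beside a blank, and find them. Make sure the last is resolved from cadaverine, which comes just ahead of it. Adding the areas gives a linear calibration, though we can't yet say it beats using one peak. Start with that sum, in your standards and in every brine.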